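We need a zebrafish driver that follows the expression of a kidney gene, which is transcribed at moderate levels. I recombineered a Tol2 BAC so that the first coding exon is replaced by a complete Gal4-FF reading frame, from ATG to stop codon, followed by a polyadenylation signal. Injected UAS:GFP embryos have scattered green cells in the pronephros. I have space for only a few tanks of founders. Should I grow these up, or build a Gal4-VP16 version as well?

Grow these up, with no second construct. Gal4-FF becomes a liability in gene traps where it lacks a start codon and must work as a fusion to the trapped protein. Those screens can come up empty, so Gal4-VP16 is their default. Your reading frame starts at its own ATG and produces unfused Gal4-FF, which works well.

Select healthy larvae with the most kidney fluorescence, cross the adults to UAS:GFP, and keep offspring from several independent founders. Confirm the pattern against an in situ hybridization for your gene.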